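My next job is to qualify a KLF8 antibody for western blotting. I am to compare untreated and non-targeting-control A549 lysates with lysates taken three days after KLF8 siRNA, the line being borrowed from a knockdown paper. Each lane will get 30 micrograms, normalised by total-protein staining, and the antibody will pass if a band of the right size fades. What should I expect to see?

Uneven loading would be most people's first concern, but the total-protein stain takes care of that. What bothers me is that my positive sample is positive only by reputation. A depletion test needs something to deplete, and a paper can't guarantee that, since normalised qPCR hides a faint baseline and blots can show the wrong protein.

If the control lanes lack KLF8, a good antibody will give a blank and I will reject it unfairly. Any band that does appear will probably be another protein, and if an off-target effect weakens it, I could even approve a bad antibody.

Untreated A549 is known to have almost no KLF8 mRNA, less than half a part per million. So I expect blank lanes or an unchanged, unrelated band, and neither gives me the knockdown test I need.

I'll find the positive line first. I'll take vehicle and untreated samples from several unrelated RNA-seq studies and shortlist lines with KLF8 consistently well above one part per million. Then I'll run intron-spanning qPCR on our stocks, A549 included, distrusting anything five or more cycles behind the housekeeping gene TBP. The siRNA goes only into a line that clearly expresses KLF8.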